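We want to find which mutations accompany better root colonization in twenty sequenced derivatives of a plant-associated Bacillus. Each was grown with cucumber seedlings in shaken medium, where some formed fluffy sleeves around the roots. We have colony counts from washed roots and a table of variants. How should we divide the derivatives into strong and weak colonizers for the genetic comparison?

The fluffy sleeves suggest biofilm that washing can remove. If a root carries N cells and retains fraction f, its count approximates fN. Two derivatives' counts therefore have the ratio (f₁/f₂)(N₁/N₂), so a mutation producing abundant, fragile biofilm can appear harmful. Further washing worsens this.

Because f is unknown, obtain another measurement before grouping. Dip roots gently twice, imaging before and after. Incubate each colonized seedling with a sterile partner in fresh medium for 48 hours, then count the partner's bacteria. Where rankings conflict and sleeves visibly detach, group mainly by spread, although partners also lose cells when rinsed.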